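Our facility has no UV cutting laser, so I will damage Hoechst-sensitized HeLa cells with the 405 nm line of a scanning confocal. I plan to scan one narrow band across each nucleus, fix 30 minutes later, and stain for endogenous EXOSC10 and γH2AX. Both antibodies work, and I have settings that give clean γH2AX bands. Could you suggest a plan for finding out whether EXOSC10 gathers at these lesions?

Give the cells 40 nM actinomycin D for one hour before scanning, and keep it in the imaging medium. EXOSC10 is so concentrated in nucleoli that their brightness can hide a real band. This dose preferentially inhibits RNA polymerase I and releases the protein into the nucleoplasm. Resist using more, because inhibiting polymerase II impairs recruitment.

The evidence is qualitative, so pilot this with your laser. Confirm that nucleoli dim and the nucleoplasm brightens, check γH2AX with the drug alone, and scan a drug-free dish for comparison.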